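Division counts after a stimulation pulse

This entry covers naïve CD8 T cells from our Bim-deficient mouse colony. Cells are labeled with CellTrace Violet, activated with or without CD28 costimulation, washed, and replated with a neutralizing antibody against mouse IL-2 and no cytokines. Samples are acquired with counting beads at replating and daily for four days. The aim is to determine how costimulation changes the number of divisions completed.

1. Keep the replating medium as described. Blocking IL-2 causes trouble when deprived cells die before division plateaus, as briefly activated human naïve T cells do. Those cultures need IL-2 added together with anti-IL-2 and CD25 blockade. Our cells lack Bim, a principal trigger of death after cytokine withdrawal, so they persist without a supplement.

2. Gate live single cells and convert each dye peak to an absolute count using the counting beads. Percentages alone cannot show whether cells have been lost.

3. Calculate the cohort number C_i = N_i/2^i, where N_i is the count in generation i. This prevents cells that divided often from being overrepresented.

4. Plot ΣC_i against the replating value. This routine check tracks survival and helps expose pipetting losses.

5. Calculate Σ(i × C_i)/ΣC_i for each day. This is the mean division number, and its maximum summarizes the burst.

6. Compare the maxima with and without costimulation within each mouse, because pairing removes variation between animals.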